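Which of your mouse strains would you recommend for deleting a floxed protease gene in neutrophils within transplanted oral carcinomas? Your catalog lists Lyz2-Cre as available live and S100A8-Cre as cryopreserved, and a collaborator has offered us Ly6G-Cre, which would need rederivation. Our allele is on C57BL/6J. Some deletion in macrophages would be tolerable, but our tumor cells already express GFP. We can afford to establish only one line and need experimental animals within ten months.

Lyz2-Cre is the best fit, given your deadline and tolerance for macrophage deletion. It deletes well in mature blood and spleen neutrophils for many alleles, is available on C57BL/6J, and carries no fluorescent protein. I'm not the supplier, though, so please confirm stock, background and delivery dates with them.

Cross it to your floxed mice, then cross the Cre-positive, flox/+ offspring to flox/flox. About a quarter of those pups will be conditional knockouts and a quarter Cre-negative flox/flox controls, giving you animals old enough to implant in roughly seven to eight months. Order homozygous Cre breeders if possible, and expand your floxed colony now so that you can set up six to eight females for the second cross. Keep experimental mice heterozygous for Cre, because the insertion disrupts Lyz2.

Check your gene's location before ordering. Lyz2 is on chromosome 10, as are Elane and Prtn3, and linkage would mean screening more pups for recombinants.

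S100A8-Cre is more neutrophil selective and would be preferable if macrophages are a major source of your protease. However, cryorecovery typically adds three to four months, which would probably take you past your deadline. The usual line also carries an IRES-GFP, which complicates imaging alongside your tumor cells, although CD45 staining separates them by flow.

Ly6G-Cre is the most specific, and the Catchup version has a tdTomato reporter that suits your tumors. Rederivation brings a similar delay, though, and deletion can be incomplete. It also acts late in maturation, after many granule proteases have been made and stored, so the protein may persist despite deletion.

Lyz2-Cre reporters can miss most neutrophils inside some tumors, though this may not apply to your model or to deletion of your allele. Check early by implanting a few spare Cre-positive, flox/+ mice from the first cross, sorting tumor and blood neutrophils by CD11b and Ly6G, and measuring recombination by genomic qPCR.

With the first knockout litters, measure protease protein or activity in sorted neutrophils and macrophages from both marrow and tumors, and go by the tumor result. If deletion is poor, pairing one floxed allele with a null allele can help, if you have one available, but don't count on a second Cre copy. If you see a tumor phenotype, describe it as myeloid until neutrophil depletion or transfer supports a narrower claim.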